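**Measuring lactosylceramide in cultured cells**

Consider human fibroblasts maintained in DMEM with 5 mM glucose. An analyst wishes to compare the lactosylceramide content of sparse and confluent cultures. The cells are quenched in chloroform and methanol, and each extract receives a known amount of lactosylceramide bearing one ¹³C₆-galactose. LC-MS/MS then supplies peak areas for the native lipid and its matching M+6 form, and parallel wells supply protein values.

These paired peaks arise from the cells' own lipid and a ready-made standard. When living fibroblasts incorporate labeled galactose themselves, 25 mM glucose reportedly gives much better labeling, and epimerization puts most labeled lactosylceramide at M+12. Here the label arrived after metabolism had stopped, so neither consideration applies. Keep the chosen medium and use ordinary isotope dilution. Divide the native area by the M+6 area, multiply by the amount of standard added, and normalize to protein. As usual, confirm that both signals fall within the calibrated range.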